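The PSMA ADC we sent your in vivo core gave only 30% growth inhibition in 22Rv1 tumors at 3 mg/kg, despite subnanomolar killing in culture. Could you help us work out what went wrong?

My best bet is insufficient payload delivery, because 22Rv1 expresses modest, patchy PSMA, and continuous exposure in culture flatters potency. Next come rapid clearance or deconjugation, then payload resistance, particularly if your culture results came from another line.

I would first stain saved tumors for PSMA and human IgG, and measure total and conjugated antibody in plasma at roughly one, three and seven days. Sparse PSMA favors a bystander payload, while poor exposure calls for a lower DAR or more stable linker. If both look good, test free payload on our 22Rv1 stock. If IgG only rings vessels, leaving PSMA-positive cells unreached, a moderate-affinity binder may penetrate better and is worth testing in mice even if it kills poorly in culture.

For the repeat, try 3 and 10 mg/kg weekly, if the payload's tolerability allows, with an isotype ADC. Add PSMA-rich C4-2 tumors, since a response there would point to the model as the limitation.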